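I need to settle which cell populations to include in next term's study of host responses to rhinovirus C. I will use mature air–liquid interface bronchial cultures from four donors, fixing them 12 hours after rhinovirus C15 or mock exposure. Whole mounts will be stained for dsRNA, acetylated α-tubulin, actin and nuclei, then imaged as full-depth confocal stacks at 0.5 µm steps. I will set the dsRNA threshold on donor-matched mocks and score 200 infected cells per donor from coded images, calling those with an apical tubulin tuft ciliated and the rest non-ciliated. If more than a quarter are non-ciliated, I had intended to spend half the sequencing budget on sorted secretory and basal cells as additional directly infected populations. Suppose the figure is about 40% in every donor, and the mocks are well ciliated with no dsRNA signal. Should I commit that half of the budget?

A figure of 40% in all four donors would be hard to blame on sampling, since 200 cells gives a margin of about seven percentage points. Coded images limit scoring bias, and clean mocks make background dsRNA staining unlikely. Full-depth stacks with actin outlines should let me match each signal to its own apical surface, so I would not expect many tufts to be missed or assigned to neighbours. Well-ciliated mocks also rule out poor differentiation.

But what was each of those cells when the virus entered it? Rhinovirus C uses CDHR3, which in airway epithelium is largely confined to ciliated cells. Basal cells are also sheltered from an apical inoculum in an intact culture. Extensive direct infection of secretory and basal cells would be surprising, and my only evidence for it would be the absence of a tuft after 12 hours of infection.

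That is long enough for substantial replication, which can damage ciliated cells, strip their cilia and begin their extrusion, though some labs see cilia loss by this point and others do not. A ciliated cell that had lost its tuft would still contain dsRNA, and my rule would call it non-ciliated. The mocks cannot expose this error because their cells were never infected. Agreement between donors does not help either, since the same injury would recur in each. I could obtain the whole 40% even if the virus had entered only ciliated cells.

If so, the sorted secretory and basal populations would consist mainly of uninfected bystanders. They would probably show strong interferon responses to their infected neighbours, which I might misread as responses to direct infection, having spent half the budget on them.

I would not commit that money on this result. I think cilia loss is the likelier explanation, although these images cannot prove it. I will first stain spare cultures for dsRNA with FOXJ1, SCGB1A1, MUC5AC and KRT5, requiring a positive secretory or basal marker because FOXJ1 may itself decline with infection. Unless more than a quarter of infected cells meet that standard, the study will centre on the ciliated lineage.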